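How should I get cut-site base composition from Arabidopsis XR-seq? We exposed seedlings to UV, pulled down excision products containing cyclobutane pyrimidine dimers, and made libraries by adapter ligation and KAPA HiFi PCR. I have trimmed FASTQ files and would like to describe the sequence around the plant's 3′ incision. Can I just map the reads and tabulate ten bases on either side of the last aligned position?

First check that those positions really are cuts. When a fragment misses 3′ ligation, the PCR primer can still anneal to a stretch of insert resembling the beginning of the adapter. Trimming removes that stretch, moving the end toward the lesion. Your table would recover it from the genome and present it as nuclease specificity. Mapping quality won't warn you, because what remains aligns perfectly.

1. Map with mismatches allowed. Score each length as its read count times its peak positional dipyrimidine frequency, and keep the range between the sharp drops.
2. Retrieve three reference bases beyond every 3′ end. For minus-strand reads, reverse complement the three bases before the leftmost coordinate.
3. Length by length, find the fraction equal to your adapter's first three bases. Divide by chance, which is those bases' background frequencies multiplied together. Ratios climbing well above one in shorter reads point to mispriming. If there is no enrichment, skip the filter.
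4. Otherwise, remove every matching read, whatever its length. This step matters most. A size cutoff leaves affected reads behind, and adding three bases back won't work because the fragment may have been longer still.
5. Look at matches to just the first two adapter bases, but keep those reads. Removing them costs many real cuts for little benefit. Be wary of any adapter-like motif left over.
6. Exclude background sites by the same three-base rule. You lose roughly 1–2% of real cuts by chance, which would otherwise look like avoidance.
7. Take reads whose sole mismatch is cytosine to thymine, since deamination marks the dimer, and plot its position by length. Any pileup 1–3 nucleotides from the 3′ end of short reads should shrink after filtering.

Now make your table. Mispriming can't be established read by read, so report it as the likely cause, and scrutinize any strong motif that survives.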